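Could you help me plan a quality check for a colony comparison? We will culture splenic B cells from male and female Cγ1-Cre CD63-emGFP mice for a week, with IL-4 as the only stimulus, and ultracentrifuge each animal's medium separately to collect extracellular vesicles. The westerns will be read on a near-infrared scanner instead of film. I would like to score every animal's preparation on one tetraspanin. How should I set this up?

Score the preparations on CD9, and put a cell-free medium blank on each membrane. In these reporter cultures, IL-4 alone gives pellets that reliably blot for CD9 but not for CD81 or CD63. All three become strong when LPS is included. Whichever way you image the membrane, scoring on CD81 or CD63 could fail usable preparations from both sexes.

Make the blank by incubating your complete medium, with the same exosome-depleted serum, for the same week. Pellet a volume equal to that behind each sample lane. Run it beside 10 µg of vesicle protein per animal under non-reducing conditions, and scan everything at the same settings.

On the first run, add an LPS plus IL-4 preparation and probe for all three markers. That checks your antibodies and shows whether another marker also works in your hands.

CD9 clearly above the blank supports a preparation, although it does not exclude cell debris. If the blank looks similar, CD9 cannot qualify it. Carry forward those that clear the blank, even without CD81 or CD63.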